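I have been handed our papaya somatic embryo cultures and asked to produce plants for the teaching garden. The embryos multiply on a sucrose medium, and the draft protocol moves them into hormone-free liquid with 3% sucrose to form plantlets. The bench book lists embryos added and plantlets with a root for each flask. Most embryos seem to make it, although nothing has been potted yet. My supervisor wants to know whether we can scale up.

These counts arise when someone looks into a flask and ticks off anything with a shoot and a root. A glassy plantlet with a feeble root earns the same tick as a sturdy one, so I cannot read survival from them.

The sugar was simply carried over from multiplication. In black pepper, that habit gives respectable conversion but weak taproots, and about half the plantlets die during hardening. Converting on 3% glucose gives thick, branched roots, and nearly all survive. That evidence is narrow, and some species prefer sucrose or maltose, so papaya needs its own comparison.

I will set up at least three flasks with 30 g/L sucrose and three with 30 g/L glucose as the only sugar, leaving multiplication alone. I will count starting embryos, score taproot thickness, branching and glassiness, and harden both groups identically. For each flask, I will multiply the conversion fraction by the survival fraction. We will scale up whichever sugar gives more established plants per embryo.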